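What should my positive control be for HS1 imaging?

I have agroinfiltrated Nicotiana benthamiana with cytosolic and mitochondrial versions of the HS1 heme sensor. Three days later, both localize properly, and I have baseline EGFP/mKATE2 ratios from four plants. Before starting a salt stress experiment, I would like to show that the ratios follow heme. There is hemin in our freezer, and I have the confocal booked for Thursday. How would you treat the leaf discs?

Make the discs change their own heme synthesis. On Wednesday, float one set on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA), a heme precursor, in 20 mM Tris, pH 7.4, for about 24 hours in darkness. Give another set 0, 125, 250 and 500 µM gabaculine, which inhibits ALA synthesis, for 24 hours.

Divide summed EGFP by summed mKATE2 in each region, and compare with mocks matched for construct and leaf age. Heme quenches EGFP, so ALA should lower the ratio and gabaculine should raise it. This applies to the cytosol, mitochondria and plastids, whereas nuclei barely respond. Trust each construct if it moves both ways and its baseline is independent of expression level.

Hemin is a poor control here. Without surfactant, a hemin bath can leave even the cytosolic ratio unchanged, probably because little gets in, and you might discard a working sensor. Results vary between labs, so check by treating a few spare discs with hemin. If only ALA lowers the ratio, suspect delivery.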